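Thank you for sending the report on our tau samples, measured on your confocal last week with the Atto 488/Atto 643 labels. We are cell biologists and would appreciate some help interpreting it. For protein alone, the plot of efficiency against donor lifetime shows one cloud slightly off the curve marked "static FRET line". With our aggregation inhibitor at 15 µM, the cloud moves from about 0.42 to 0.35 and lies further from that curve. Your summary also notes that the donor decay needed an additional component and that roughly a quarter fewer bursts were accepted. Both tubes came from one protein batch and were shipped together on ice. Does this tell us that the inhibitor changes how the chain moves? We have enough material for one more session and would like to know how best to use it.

Not yet. The inhibitor may change how tau moves, but fluorescence from the inhibitor itself could explain the same result, and I would test that first.

Lying off the static line usually means that the distance between the dyes fluctuates during the millisecond a molecule spends in the laser spot, which is normal for disordered tau. Lower efficiency could mean a more expanded chain. However, at 15 µM the inhibitor vastly outnumbers tau, so even a faint glow under the blue laser matters. Extra light in the donor channel lowers apparent efficiency and can add a decay component and hide weak bursts. The inhibitor could also move the cloud by dimming the dyes. Burst numbers can also fall because tau sticks to tubes.

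Before booking, ask us to compare background, dye brightness, acceptor lifetime and burst duration in the existing files, and to check that each sample had its own background subtracted in each channel, which costs no sample. I would then use the session in this order:

1. Measure buffer alone and with each inhibitor dose below, at the same laser power. If the inhibitor alone shows the extra decay component, its fluorescence is contributing. These blanks provide the correction, although they cannot recover hidden bursts.
2. Measure donor-only tau with and without inhibitor. A shorter lifetime after background correction indicates quenching. Your sample probably already contains enough molecules lacking an active acceptor.
3. Measure a rigid DNA standard with the same dyes, with and without inhibitor. A similar shift there points to an optical effect.
4. Measure tau at 0, 1.5, 5 and 15 µM inhibitor, then repeat the untreated sample to check for drift. Keep DMSO identical and dilute freshly into low-binding tubes. If material is short, prioritise 0 and the highest dose at which bursts stand out clearly.

Please send the inhibitor stock, its solvent and your buffer separately so that we can mix them just before measuring.

If the controls are clean and the shift grows with dose, you can conclude that the inhibitor changes the shapes tau adopts. Showing that it changes the speed of motion requires additional correlation analysis. If the interference is too strong to correct, the next options are a lower dose that still inhibits aggregation, or redder dyes, since many compounds glow less under a green laser.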